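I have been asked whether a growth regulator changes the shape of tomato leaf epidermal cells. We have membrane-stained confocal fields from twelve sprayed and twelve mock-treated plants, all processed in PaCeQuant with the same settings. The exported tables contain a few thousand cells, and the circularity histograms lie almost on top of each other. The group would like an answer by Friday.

Those histograms contain only what the software managed to outline. It may miss large, deeply lobed cells, and if the spray produces more of them, their loss would make treated leaves resemble the controls. Matching settings and thousands of cells cannot prevent that.

I will overlay the outlines on the images and count missed or split cells in each group. Above all, I need a sample the software did not choose. With treatment labels hidden, I will draw a diagonal across each field and trace every complete, in-focus cell touching it in ImageJ. I will measure area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Because diagonals favor big cells, I will compare detected and missed cells within that sample.

Then I will estimate the spray effect both ways, with plants as replicates. If detection depends on shape or the estimates disagree, I will use the tracings. Answering "unchanged" requires their confidence interval to exclude a meaningful effect. The evidence for this bias is thin and comes from Arabidopsis, so I must measure it in tomato.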